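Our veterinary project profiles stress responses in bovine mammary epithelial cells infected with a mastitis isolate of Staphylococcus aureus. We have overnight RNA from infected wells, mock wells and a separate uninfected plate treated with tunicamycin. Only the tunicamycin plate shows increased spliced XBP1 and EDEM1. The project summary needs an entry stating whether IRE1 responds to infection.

The positive control was uninfected, so nothing shows that infected cells can finish splicing. That requires the ligase RTCB, which can decline during Salmonella infection even as IRE1 signals to JNK. Evidence is mixed and may not extend to staphylococci, so check as follows.

1. **Enter "undetermined" for now.** EDEM1 relies on spliced XBP1 and cannot corroborate it.
2. **Repeat with harvests at 1, 4, 8 and 22 hours.** Overnight sampling may miss the strongest response. Lyse with phosphatase inhibitors to preserve it.
3. **Quantify Ser724-phosphorylated IRE1 over total IRE1, then divide by the matching mock ratio.** This readout bypasses ligation. Use knockdown to confirm that the antibody recognises bovine IRE1.
4. **Follow RTCB, splicing and phospho/total JNK too.** Include independent IRE1 siRNAs, because bacteria activate JNK in other ways.
5. **Give infected wells tunicamycin if the readouts disagree.** This tests their splicing capacity.
6. **Record phosphorylation and splicing separately.** A reproducible phosphorylation increase indicates activation even without splicing. Write "no detectable activation" only when neither rises and the controls work.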